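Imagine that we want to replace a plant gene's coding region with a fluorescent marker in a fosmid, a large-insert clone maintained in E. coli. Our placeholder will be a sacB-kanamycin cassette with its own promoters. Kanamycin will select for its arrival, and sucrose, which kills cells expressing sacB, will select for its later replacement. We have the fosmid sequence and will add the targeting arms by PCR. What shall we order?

Most of you would order one primer pair and line the cassette up with the gene. But consider human transthyretin in the bacterial artificial chromosome RP11-571I2. There, an rpsL-kanamycin placeholder designed that way fails, and one designed to face backwards yields stable clones. We cannot assume that this carries over to sacB or to a fosmid. If it does, though, your only design could leave you stranded halfway.

So pay for another primer pair and another screen. Keep the same 50-base targeting arms, and swap the 24-base cassette-binding segments between the primers to reverse the insert. Prepare both products fresh, and electroporate them separately into one batch of cells induced for recombination. Screen equal numbers of colonies by PCR at both junctions. Then retransform the positives, regrow them, and check the restriction pattern and sucrose sensitivity.

Should just one version pass, you would have to remake the other with new primers before holding direction responsible. Meanwhile, take a passing clone forward, and install the final marker in the plant gene's own direction.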